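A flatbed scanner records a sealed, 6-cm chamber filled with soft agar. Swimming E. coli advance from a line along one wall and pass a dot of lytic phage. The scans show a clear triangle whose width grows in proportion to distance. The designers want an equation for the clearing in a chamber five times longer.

These images arise because cells consume attractant a and chase the resulting gradient, with drift v = χ∇ln[(1+a/a₋)/(1+a/a₊)]. Here χ is responsiveness, and a₋ and a₊ are the sensing limits.

Lysis removes consumers, so a remains higher inside the triangle. The drift therefore gains an inward component on each flank. Given enough distance, the flanks can meet, confining infection to a small cusp that moves with them. Early proportional widening thus cannot be extrapolated.

Two requirements follow for a reaction-diffusion-advection model. First, steering needs its own attractant field, distinct from nutrient R, since merging them gives falsely straight borders. Second, lysis needs realistic timing. A chain of L equal exponential stages has coefficient of variation CV = 1/√L, so choose L ≈ 1/CV². Using one stage kills many cells too early and can predict endless divergence.

Let infected cells swim and consume without dividing. Fit χ and bacterial diffusion to front speed, then simulate the full 30 cm. Check the predicted closure in one long chamber without refitting.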